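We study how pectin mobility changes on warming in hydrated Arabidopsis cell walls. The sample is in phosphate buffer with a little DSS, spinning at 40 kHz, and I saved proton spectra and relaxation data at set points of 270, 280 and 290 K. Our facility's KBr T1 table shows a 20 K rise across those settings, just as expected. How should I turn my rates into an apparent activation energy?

Establish that 20 K rise before fitting anything. Spinning need not heat the rotor equally at each setting, so the expected answer may be wrong. Bromine T1 is an insensitive thermometer this warm and can report an interval half again as wide as the real one, taking roughly a third off your activation energy.

Your proton spectra already contain an independent thermometer. Read the water position against DSS in ppm and calculate T ≈ 96.9(7.83 − δ) in kelvin. If the water peak is ambiguous, calibrate with sealed neat methanol.

Then rerun KBr at all three settings with your spinning rate and flows, collecting both T1 and peak position. Convert the drift-corrected position through T = T_ref − (δ − δ_ref)/0.025, tied to a known temperature at slow spinning. The two KBr answers may lie some 10 K apart, although results elsewhere are inconsistent and only this check will tell you about your instrument.

Judge offsets and intervals separately. If another method confirms the water interval within 1–2 K, fit ln(rate) against 1/T on that scale alone. Failing that, quote an energy for each scale.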